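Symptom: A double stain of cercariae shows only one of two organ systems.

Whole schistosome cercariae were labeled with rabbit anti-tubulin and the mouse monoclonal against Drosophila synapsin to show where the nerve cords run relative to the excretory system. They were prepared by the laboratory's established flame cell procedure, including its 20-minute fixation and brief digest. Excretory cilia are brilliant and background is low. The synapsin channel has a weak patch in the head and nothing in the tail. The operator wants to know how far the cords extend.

A map drawn from these images would end the cords too early and could wrongly show a tail without nerves. Blaming penetration and extending the digest would compound the error.

Likely cause: Proteinase K suits flame cells but impairs synapsin staining, probably through epitope digestion. The tubulin channel offers no independent check, because just 5 minutes at 2 µg/mL often removes its neural labeling while the cilia remain bright. In a double stain, the more sensitive target must determine the preparation.

Correction: Repeat with fresh animals and leave out the protease entirely.

1. Add one volume of 8% formaldehyde in artificial pond water to one volume of cercariae and mix vigorously. Allow a full 2 hours for fixation.
2. Collect by settling or a spin lasting a few seconds, and rinse with PBSTx (PBS plus 0.3% Triton X-100).
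3. Incubate for 20 minutes in 1% SDS in PBS. Room temperature is sensible because cold SDS precipitates.
4. Rinse with PBSTx, then block for roughly 2 hours in PBSTx containing 5% horse serum, 0.45% fish gelatin and 0.05% Tween-20.
5. Add both primaries overnight at 4 °C, and wash for longer than 2 hours.
6. Add fluorescent secondaries at 1:400–1:500 overnight at 4 °C. Wash, stain with DAPI and mount.

Verification: Accept the preparation when synapsin reveals the cephalic neuropil within its surrounding nuclei, the longitudinal cords and commissures of the head, and two cords in the tail. If these are faint, try amplification. Use a peroxidase-conjugated anti-mouse secondary at 1:100 for 2 hours at room temperature, wash for 2 hours, and develop in fluorescein tyramide at 1:50.

Limits: The evidence is descriptive, and the individual effects of longer fixation and SDS are unknown. If the tubulin antibody has never been used without enzyme, compare digested and undigested aliquots, judging nerves and cilia separately.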